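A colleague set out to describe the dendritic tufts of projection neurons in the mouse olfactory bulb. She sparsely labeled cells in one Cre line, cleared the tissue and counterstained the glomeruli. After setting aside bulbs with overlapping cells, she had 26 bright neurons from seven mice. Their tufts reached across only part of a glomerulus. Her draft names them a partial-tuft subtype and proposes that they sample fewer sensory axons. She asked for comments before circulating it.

The draft establishes what these cells look like in this line, but it does not yet establish their normal shape. A driver may alter the neurons it labels, and all seven mice share it. Strong fluorescence makes overlooked branches less likely while saying nothing about whether growth was normal. Adding mice or imaging the line's entire expression pattern would retain the same confound.

I recommend the following work.

1. Divide each tuft's width by the width of its glomerulus, and mark its edges on the counterstain. Endpoints that vary and disregard anatomical borders are suspicious. Uniform endpoints would still leave the question open.
2. Bring back the bulbs with overlapping cells. Measure any established types that can be traced in them, and compare those with the same types in other lines. If several are reduced only here, the line is implicated.
3. Find the target with an unrelated driver, holding the reporter, clearing and imaging constant, or in an electron microscopy reconstruction from another genotype. This is the most valuable step. Match cells by soma position, axon route and lateral dendrites, since selecting for small tufts would assume the answer.
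4. Accept partial tufts if that source reproduces them. If the same cell has a full tuft there, use the full extent. Without a match, describe the coverage as specific to this line and possibly underestimated, and calculate sensory input for both partial and full tufts.
5. State that the 26 cells came from one line, and call the subtype putative. A small tuft alone should not define it. Elaborate projections to different targets would be stronger evidence, whereas rarity could merely reflect sparse labeling.

The tufts may well be normal. Evidence for driver-associated truncation is qualitative and comes from flies, with toxicity only a suspected cause. Steps 2 and 3 will show whether it matters in these mice.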